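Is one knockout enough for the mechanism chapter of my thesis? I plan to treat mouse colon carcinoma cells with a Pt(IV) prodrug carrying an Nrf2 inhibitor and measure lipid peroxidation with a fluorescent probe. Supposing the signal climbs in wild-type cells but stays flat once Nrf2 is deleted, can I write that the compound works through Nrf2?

You would need more evidence, because your knockout might see less active drug. Pt(IV) releases its payloads only after reduction, and Nrf2 helps supply the cell's reductants. In HepG2 liver cancer cells, deleting Nrf2 can abolish the peroxidation response to a Pt(IV) nanoparticle while sparing the response to cisplatin, with slower activation the likely cause. That is a reason to check your mouse line.

Start with vehicle, prodrug and free cisplatin side by side in both genotypes, since findings on knockout responses to cisplatin vary between labs. If neither drug moves the knockout's signal, look for probe saturation or general resistance.

A failure confined to the prodrug calls for the measurement that matters most. Harvest both genotypes at several times, measure total platinum, and quantify intact prodrug and released inhibitor by liquid chromatography–mass spectrometry. A glutathione kit is no substitute, as protein cysteines can do the reducing.

Make the Nrf2 claim only when the response stays missing at comparable uptake and release, adjusting exposure to get there if necessary.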